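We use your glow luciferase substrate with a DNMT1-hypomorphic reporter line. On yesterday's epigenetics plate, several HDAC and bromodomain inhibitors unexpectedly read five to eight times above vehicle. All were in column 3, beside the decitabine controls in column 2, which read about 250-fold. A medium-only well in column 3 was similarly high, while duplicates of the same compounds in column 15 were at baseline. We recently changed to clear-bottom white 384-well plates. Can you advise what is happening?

This is almost certainly light from the decitabine wells leaking into column 3. The medium-only well cannot be expressing luciferase, and just 2 to 3% crosstalk from a 250-fold signal explains your readings. Clear bottoms let light travel between wells.

- To confirm, put one bright control among medium-only wells, adding substrate with fresh tips. Crosstalk will light up neighbours on all sides. If they stay dark, check your dispenser for carryover.
- Switch to solid white plates. If you need clear bottoms, white backing seals may help, but won't eliminate leakage.
- Leave an empty column or two beside the controls, and check the reader's 384-well aperture and read height.

Use the column 15 results for those compounds, and retest any other hits beside bright wells since the plate change.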